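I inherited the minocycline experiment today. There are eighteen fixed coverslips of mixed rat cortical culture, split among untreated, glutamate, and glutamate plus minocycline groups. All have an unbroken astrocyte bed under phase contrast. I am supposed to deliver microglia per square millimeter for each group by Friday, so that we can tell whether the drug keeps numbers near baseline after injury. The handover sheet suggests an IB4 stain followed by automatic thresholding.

Everything depends on that baseline, and I expect many untreated microglia to be ramified. Those are the cells IB4 can leave indistinguishable from astrocytes, even while round, activated ones shine. Following the sheet would probably make my baseline too low. Worse, if minocycline simply keeps cells branched, I could report that it reduces their number. I need a marker that sees both shapes, so I will put anti-Iba1 on all eighteen coverslips and tally the nuclei in positive cell bodies. Round, IB4-bright cells will get their own column, as a fraction of that tally.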